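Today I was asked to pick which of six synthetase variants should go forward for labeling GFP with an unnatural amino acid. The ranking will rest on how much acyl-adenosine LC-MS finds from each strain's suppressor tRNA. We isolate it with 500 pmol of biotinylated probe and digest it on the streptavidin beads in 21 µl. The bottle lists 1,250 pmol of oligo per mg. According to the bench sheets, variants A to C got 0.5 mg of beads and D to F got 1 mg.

A quick ranking could discard the best enzyme, because D to F may read less than half as high from their beads alone. The probe needs only 1.25 × 500 ÷ 1,250 = 0.5 mg, and surplus beads can suppress product recovery from so small a digest. Correcting for volume will not repair that, and the penalty is too uncertain to divide out. I will check it on one split sample and rerun all six at 0.5 mg with equal RNA. If peaks are faint, every variant gets more RNA.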